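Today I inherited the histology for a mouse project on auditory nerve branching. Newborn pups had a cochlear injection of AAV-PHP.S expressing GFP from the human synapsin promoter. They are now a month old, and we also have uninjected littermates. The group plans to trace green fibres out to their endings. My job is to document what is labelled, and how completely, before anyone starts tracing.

The endings sit directly against inner hair cells (IHCs), so I cannot assume that green signal there belongs to nerve. In newborn gerbils, this capsid and promoter can label most IHCs too. That evidence is narrow and may not transfer to mice, but it means I must look.

The cutting plane is my main decision. Our routine thin sections along the modiolus would give me only a handful of IHCs. Thick slices across it should show stretches of the row together with their ganglion cells. I will try the gerbil settings on a spare mouse ear first.

Both cochleae will get one hour in 3.7% formaldehyde and seven days in 0.12 M EDTA. Then I will cut 220 µm slices perpendicular to the modiolus, running the vibratome at 0.02 mm/s with 0.6 mm amplitude, and save one per turn containing both populations.

Blocking takes two hours in 16% goat serum with 0.6% Triton. Primaries stay on for 72 hours at 4°C: chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 for neurons, and rabbit anti-calretinin at 1:500 for IHCs. Calretinin marks some neurons as well, so anatomy must confirm identity. After 48 hours in secondaries, I will clear and mount in FOCM.

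At 40×, I need 30 µm confocal stacks, spaced at 1 µm in the ganglion and 3 µm in the row. My IHC cutoff will be the non-neural background mean plus two standard deviations. I will tally all cells and green cells, per volume for neurons and per 100 µm for IHCs.

Green over total density tells me transduction, but hides injection damage. I will therefore also divide total and green densities by littermate density to get survival and yield. If IHCs glow, the tracers must separate them from the endings. Glia and outer hair cells remain untested without additional markers.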